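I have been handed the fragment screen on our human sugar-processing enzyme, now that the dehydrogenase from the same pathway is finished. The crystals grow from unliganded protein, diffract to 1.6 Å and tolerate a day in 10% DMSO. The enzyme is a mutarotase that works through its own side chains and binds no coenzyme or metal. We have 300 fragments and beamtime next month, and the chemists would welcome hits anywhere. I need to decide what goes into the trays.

Is there any reason not to use the crystals we have? PanDDA looks for departures from the average density across crystals, so I need each region to look the same from one crystal to the next. That can fail when an enzyme is crystallized without its cofactor. The loops that normally grip it may wander and flood the analysis with false events, however good the resolution. With such a target I would co-crystallize with saturating cofactor, unless I wanted that pocket.

This mutarotase has no cofactor, though. The unliganded protein is the complete enzyme, and there is nothing to put back. Adding a substrate or inhibitor would only block a pocket that I want to sample.

I will therefore set trays with the protein as it is. I will collect the usual solvent-only controls, complete the ground-state model, soak the library at 10% DMSO and run PanDDA. Then I will inspect the event maps and pass convincing binders to the chemists for follow-up assays.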